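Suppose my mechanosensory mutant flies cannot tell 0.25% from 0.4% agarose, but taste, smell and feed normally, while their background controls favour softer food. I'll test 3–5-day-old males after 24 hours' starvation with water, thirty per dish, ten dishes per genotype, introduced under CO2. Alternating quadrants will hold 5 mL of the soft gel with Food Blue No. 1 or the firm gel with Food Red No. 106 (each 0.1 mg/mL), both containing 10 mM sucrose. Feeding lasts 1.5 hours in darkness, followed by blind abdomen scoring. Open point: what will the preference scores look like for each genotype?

Because blue always marks the soft gel, any response to the dyes would be counted as a response to texture. At 0.1 mg/mL, each dye is roughly 0.1–0.2 mM, against 10 mM sucrose on both sides. These food dyes are generally close to neutral at such levels, and hungry flies are responding to a sugar some sixty times more concentrated. Darkness removes colour as a cue. To erase or imitate a clear texture preference, one dye would have to taste appreciably better or worse than the other, which is unlikely. A small offset is possible, and swapping the dyes would measure it.

The two choices must also stay distinct. With a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, dye spreads about 2 mm in 90 minutes, even where gels touch. Quadrants are several centimetres across, so freshly prepared plates blur only at their borders. Sucrose has no gradient to run down, and the agarose stays in place. Thirty flies eating at most about a microlitre each remove 30 µL from 20 mL, so neither food runs out, and a covered dish dries negligibly.

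Timing is similarly comfortable. Flies resume walking within minutes of brief CO2 exposure, leaving most of the session for sampling and feeding. After 24 hours of starvation, a meal of a few tenths of a microlitre should visibly colour the abdomen, and much of it will remain in the crop and gut at scoring.

With the index defined as (blue − red)/(blue + red + purple), controls should score clearly positive, with blue abdomens outnumbering red. Mutants should feed just as readily but score near zero, with similar numbers of blue and red flies and some purple ones. On a scale that counts the fraction choosing soft food, this means about 0.5 for mutants and clearly above 0.5 for controls.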